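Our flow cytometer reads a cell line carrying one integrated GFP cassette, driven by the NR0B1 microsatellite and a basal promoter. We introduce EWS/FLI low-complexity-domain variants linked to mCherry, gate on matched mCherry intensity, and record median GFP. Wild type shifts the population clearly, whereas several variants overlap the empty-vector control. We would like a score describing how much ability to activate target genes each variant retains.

After autofluorescence is subtracted, GFP equals basal output multiplied by induction. Dividing by the empty-vector value gives induction F, and (F_variant − 1)/(F_wild-type − 1) scales it to wild type.

Yet F belongs to a protein and a promoter together. Neighboring factors might support a weakened domain, although that explanation is unproven. A variant can thus score near zero on a bare repeat, equal wild type on the native promoter, and activate only some endogenous targets. Neither integration nor counting more cells supplies the missing sequence.

It follows that every variant needs two measurements. Build a second line with about 1.6 kb of native NR0B1 promoter, including the same repeat and the start site, at the same integration locus. Add repeat-free versions to test repeat dependence, and verify comparable protein levels. Score the lines separately, using replicate variation in an EWS-domain deletion to define inactivity. Two positives mean active, one means context-dependent, and none means inactive in these assays.

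Evidence for such discrepancies is limited, so check each class by knockdown, rescue and RNA sequencing in sarcoma cells, relative to wild-type rescue.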